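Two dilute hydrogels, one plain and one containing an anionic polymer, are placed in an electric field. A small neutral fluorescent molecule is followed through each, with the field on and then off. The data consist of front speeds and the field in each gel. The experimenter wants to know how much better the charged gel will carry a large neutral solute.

Subtracting diffusion gives μ = (v_on − v_off)/E. Write this as fluid mobility times a factor describing how that tracer samples that gel's pores. The factor differs between gels, so it need not cancel. Defining S = μ_large/μ_small for each gel gives

ratio_large = ratio_small × S_charged/S_plain.

If greater size halves mobility in plain gelatin but adds half in an anionic blend, the ratio triples. Evidence for such reversal is mixed, so measure several sizes in both gels, including one matching your solute. Reuse a ratio only when the S values agree within error.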